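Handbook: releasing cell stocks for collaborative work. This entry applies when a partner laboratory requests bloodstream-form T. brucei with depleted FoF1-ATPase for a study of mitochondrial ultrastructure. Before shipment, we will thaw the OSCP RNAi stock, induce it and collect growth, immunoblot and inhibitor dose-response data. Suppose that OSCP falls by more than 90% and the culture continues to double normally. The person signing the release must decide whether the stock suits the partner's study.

1. Titrate carboxyatractyloside, the ADP/ATP carrier inhibitor, on induced and uninduced cells. Strong OSCP knockdown lowers its IC50 tenfold or more, while oligomycin's roughly twofold change can make a good stock look doubtful.
2. Divide the uninduced IC50 by the induced IC50. Include parental cells with and without inducer to gauge scatter.
3. Run blue native immunoblots and a carrier blot. The carrier also drops by about half, and the partner needs direct evidence of ATPase loss.
4. Release the stock if it is sensitized and shows fewer FoF1 monomers and dimers with more free F1.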